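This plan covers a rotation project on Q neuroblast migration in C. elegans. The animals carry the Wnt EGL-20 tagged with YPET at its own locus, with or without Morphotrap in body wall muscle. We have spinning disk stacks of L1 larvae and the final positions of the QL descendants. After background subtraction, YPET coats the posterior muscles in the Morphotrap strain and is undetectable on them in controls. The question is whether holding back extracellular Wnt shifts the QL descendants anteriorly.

The analysis will be a direct comparison of cell positions between the two strains. This same muscle trap fails to collect the FGF EGL-17::YPET, so a recognised tag alone would not justify trusting it. That concern applies when evidence of capture is missing. Our stacks show YPET coating the muscles only when the trap is present, which supplies that evidence for our ligand. We will keep the existing strains and make no receptor transgene.

A scorer blind to genotype will select larvae in which migration should be complete and record each QL descendant relative to the seam cell landmarks. Positions will be averaged within each larva so that related cells are not counted as independent observations. We will compare genotypes with a Mann–Whitney test and also report the fraction of larvae with a descendant anterior to the QL birthplace, with confidence intervals.

An anterior shift in the trap strain will support the conclusion that these cells need freely dispersing EGL-20 to reach their normal positions.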